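# Template-switching bands near the expected length can contain cDNAs that lack the acceptor

In a template-switching assay, a reverse transcriptase copies a primed donor and then jumps to an acceptor. You might expect a 3′ amino block to keep it off other donor molecules, and any remaining donor-to-donor product to run separately. Yet bands near the expected switched length can hold both true acceptor products and cDNAs with no acceptor sequence. The evidence is sequenced clones, and the share of these side products isn't established.

The reason is that the enzyme also switches to the end or interior of another donor molecule despite the block. With a 60-nt donor and a 40-nt acceptor, the intended product is 100 nt, and donor-derived products run with it at 90–110 nt. If the acceptor is a duplex with a 5′ overhang on its complementary strand, the enzyme can copy that strand too.

Mixed bands occur with the Ll.LtrB group II intron reverse transcriptase and either DNA or RNA acceptors, at 450 mM NaCl with 44 nM primer and 40 nM each of enzyme, donor and acceptor. Switching looks similar at 100–200 mM KCl, so don't count on lower salt to help. Whether mixed bands occur with other enzymes, donors or blocks, with excess acceptor or without excess primer isn't established, so check your own reaction.

Run primed donor and enzyme with and without acceptor on the same gel, and compare the signal at the expected switched length. Any signal in the lane without acceptor cannot be switching to the acceptor. This control applies whether the enzyme bypasses the block or uses incompletely blocked or broken donor molecules. For a duplex acceptor, keep the complementary strand in the control.

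To learn what these bands contain, excise, amplify, clone and sequence them. Align each read against the primer, the acceptor, any complementary strand and the whole donor, including its interior. The approach is working when you can assign each segment to its source and tell donor-to-acceptor junctions from donor-to-donor junctions. Credit only acceptor-containing products as switching to the acceptor.

If the control shows background and you need percent switching, first try multiplying each band's intensity by the fraction of its reads with a donor-to-acceptor junction. The accuracy of this correction isn't established, because PCR and cloning could skew that fraction either way.

Let the lane without acceptor decide. If its signal at the switched length is negligible, the usual measurement by gel intensity is reasonable. If the signal is appreciable, sequence the band from the complete reaction or report its intensity as an upper bound on switching to the acceptor.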